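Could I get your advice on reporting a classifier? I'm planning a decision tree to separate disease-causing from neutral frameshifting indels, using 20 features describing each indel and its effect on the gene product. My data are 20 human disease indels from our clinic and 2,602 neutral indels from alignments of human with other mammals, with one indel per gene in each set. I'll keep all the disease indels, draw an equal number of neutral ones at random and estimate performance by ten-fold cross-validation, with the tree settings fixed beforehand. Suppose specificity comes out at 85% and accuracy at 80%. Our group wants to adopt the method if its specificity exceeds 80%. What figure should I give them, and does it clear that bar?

Start with the counts behind those percentages. Balancing leaves you 20 disease and 20 neutral indels, so 85% specificity means 17 of 20 neutrals called correctly. The 80% accuracy then implies 15 of 20 disease indels detected, or 75% sensitivity. Fixed tree settings and one indel per gene protect against leakage, but cross-validation still tests only those 20 neutrals.

The main risk is that the result depends on which neutrals you happened to draw, since you are discarding over 99% of them. To change your decision, that effect need only be five percentage points, which is one indel. The sampling error is roughly eight points, and an approximate 95% interval runs from 64% to 95%. A classifier with a true specificity of only 75% would score 17 or better nearly a quarter of the time. The draw also changes the tree itself, which is choosing among 20 features from just 36 training examples per fold.

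Fortunately, you already have the data to resolve this. Keep the balanced training set, fit the tree you would actually deploy, and test it on the 2,582 unused neutrals, excluding any in genes represented in training. That gives its specificity to roughly plus or minus 1.5 points. Repeat the draw and fitting many times to show how stable the method is, without picking the best tree afterwards. Sensitivity will remain uncertain, at roughly 53% to 89%, until you have more disease indels.

For now, tell the group "17 of 20, or 85%, with a 95% interval of about 64% to 95%", and that this does not establish specificity above 80%. The figure to base adoption on is the specificity in the unused neutrals. It clears the bar if its lower confidence limit exceeds 80%, which will take an observed value of about 82% or more, and only running that test will tell you whether it does.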